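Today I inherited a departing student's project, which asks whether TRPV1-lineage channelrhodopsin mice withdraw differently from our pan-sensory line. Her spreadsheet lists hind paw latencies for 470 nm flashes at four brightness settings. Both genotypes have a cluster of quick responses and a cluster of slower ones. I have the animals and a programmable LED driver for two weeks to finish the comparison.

Every stimulus she used switched on instantly, forcing a synchronized volley. A fifth brightness would do that again, whereas gently increasing light might pull the genotypes apart. I will spend the time on waveform.

Pulses stay in for thresholds and reflex timing. With the LED mounted and the spot fixed, I will counterbalance them against ramps following I(t) = Imax × t/15, with t in seconds. My starting choices are two minutes or more between trials and a shared Imax that brings the quicker genotype to withdrawal in 1–2 s. The light stops when the paw lifts.

I need at least seven ramps from each mouse, because an average would conceal an animal that swings between early and late responses. Each mouse contributes its median and its SD/mean to the genotype comparison. Failures to respond are tallied and censored at 15 s.

Video will show whether the paw stayed lit, and full ramps in opsin-negative littermates will test for heating. This pair may not separate, and if it does, opsin desensitization could be involved.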